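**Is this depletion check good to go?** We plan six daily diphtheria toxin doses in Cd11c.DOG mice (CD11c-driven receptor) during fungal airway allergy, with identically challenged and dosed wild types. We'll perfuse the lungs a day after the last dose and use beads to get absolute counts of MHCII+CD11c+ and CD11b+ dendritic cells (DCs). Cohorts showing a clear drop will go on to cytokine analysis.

**Best answer.** People will warn that toxin-induced neutrophilia distorts percentages, but your absolute counts take care of that.

I'd look instead at how many cell types share each gate. When a readout spans groups with different responses, even a strong effect in one gets pulled toward zero. A kinase can remodel the few protein complexes it binds, for example, without visibly changing the bulk pool.

Your conventional DCs are the affected group, and their neighbours make matters worse: CD64+ inflammatory DCs climb above control levels in this model. Expect little or no drop in either gate, so you'd reject well-depleted cohorts.

Change the criterion to subset depletion before starting. Add XCR1, Mgl2, CD64 and CD26, and score XCR1+ cDC1s and CD26-high Mgl2+ cDC2s separately from CD26-low CD64+ DCs. Draw the boundaries on inflamed controls, since some inflammatory DCs express Mgl2 weakly. Accept cohorts in which the conventional subsets fall, even with flat totals.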